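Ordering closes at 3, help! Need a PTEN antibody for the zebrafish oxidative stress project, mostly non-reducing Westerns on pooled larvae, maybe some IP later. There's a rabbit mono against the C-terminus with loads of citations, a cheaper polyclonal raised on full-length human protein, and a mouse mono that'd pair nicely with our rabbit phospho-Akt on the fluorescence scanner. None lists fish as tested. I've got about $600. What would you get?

I'd get the full-length polyclonal, provided its datasheet shows a clean Western. It has the best odds of recognizing fish PTEN because it can bind several epitopes, potentially including the well conserved phosphatase domain, and polyclonals often work well for IP. Citations in mammals say little about zebrafish.

Before 3, I'd do this:

1. Spend five minutes searching each clone or catalogue number with "zebrafish". A convincing fish blot, especially with a mutant control, beats my default choice.
2. If the rabbit mono's immunogen region is disclosed, align it against both zebrafish paralogues, Ptena and Ptenb. A near-identical match would make it my first choice, since it should be cleaner.
3. Ask whether the supplier guarantees untested species or sells trial sizes. If $600 covers the polyclonal and a small rabbit mono, get both. Otherwise, keep the remainder for a second attempt.

I wouldn't choose the mouse mono just for multiplexing, unless its epitope also matches. You can run phospho-Akt on a parallel reducing gel, which is a good way to measure it anyway.

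For the first test, load 20 to 40 µg of larval protein beside a mammalian lysate known to contain PTEN, and start at 1:1,000 or the datasheet dilution. Mammalian PTEN runs near 55 kDa, and the fish forms may differ a little. Deyolk young larvae quickly in the cold, because yolk proteins distort the blot, and lyse with about 40 mM fresh NEM to preserve the redox state.

Run untreated and peroxide-treated samples with and without DTT. Oxidized PTEN should run faster and collapse into the reduced band with DTT, whereas a second paralogue will stay put. If only the mammalian lane lights up, switch antibodies rather than spending weeks optimizing.

Repeat the DTT comparison for each oxidant you use, especially nitrosating agents, since an antibody may miss some oxidized forms even when the peroxide control works. If the two bands add up to less than the DTT-treated signal, their ratio will underestimate oxidation, so quantify loss of the reduced band against a total protein stain.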